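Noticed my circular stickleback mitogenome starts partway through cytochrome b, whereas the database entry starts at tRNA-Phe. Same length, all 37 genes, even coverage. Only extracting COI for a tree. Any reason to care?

No, your assembly is fine. A circular genome has to be opened somewhere to be written down, and assemblers pick an arbitrary spot, while starting at tRNA-Phe is just a convention. Your break falls in cytochrome b, so COI is intact.

Extract COI using your own annotation, since the database coordinates won't match, and reverse complement it if needed. It should be about 1,550 bp and translate without internal stops under the vertebrate mitochondrial code (table 2). A GTG start is normal for fish COI. Then go ahead and align it.

If you later deposit or align the whole mitogenome, rotate it to tRNA-Phe with seqkit restart and update the annotation.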